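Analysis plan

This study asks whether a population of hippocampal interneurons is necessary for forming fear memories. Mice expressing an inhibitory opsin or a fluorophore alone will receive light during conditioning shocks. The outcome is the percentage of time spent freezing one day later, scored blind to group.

Because retrieval may come to require the silencing, low laser-off freezing will not establish failed formation. Before testing natural recall, we will reapply the training illumination in novel and training contexts, counterbalanced and without shocks, for three minutes between two-minute off periods.

We will compare illuminated minus baseline freezing against fluorophore controls and opsin mice shocked without light. A reversible, pairing-dependent increase in either context will indicate that memory formed. Uniformly poor recall will only suggest impaired formation or consolidation. Because reports vary across labs and cell types, we will check reinstatement in our own population.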